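Whose cell divisions does a macrophage stain really count? I've been reading that in the brown fat of chilled mice, the standard macrophage marker F4/80 also labels dendritic cells, another immune population. These probably supply most of the division that macrophages get credit for. My general note is that a trusted label can take in bystanders, whose behaviour is then assigned to the target.

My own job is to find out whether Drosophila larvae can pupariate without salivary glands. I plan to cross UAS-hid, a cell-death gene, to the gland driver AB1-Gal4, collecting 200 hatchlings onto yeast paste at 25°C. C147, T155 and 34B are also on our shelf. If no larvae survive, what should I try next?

Here too, one label decides which cells are involved, so anything else it selects will shape the result. AB1 is my F4/80, and some vital tissue is probably my dendritic cell. I could end up calling the glands essential because something else died. Unlike stained cells, killed cells can't be sorted out afterwards.

More hatchlings are unlikely to help, and all four of these drivers leave no survivors with hid. I'll switch to GawB-derived hsp70-Gal4 without heat shock, which happens to be constantly active in larval glands. I'll confirm gland-only GFP in each instar, then cross to hid plus GFP at 25°C, always staying below 30°C. On fresh, moist yeast paste, larvae should lose their glands and still pupariate.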